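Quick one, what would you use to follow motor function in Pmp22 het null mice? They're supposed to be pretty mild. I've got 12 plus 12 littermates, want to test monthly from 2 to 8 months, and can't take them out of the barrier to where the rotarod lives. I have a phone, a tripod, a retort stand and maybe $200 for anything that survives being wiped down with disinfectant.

I'd film beam walking, since foot slips can reveal mild deficits that rotarod misses.

- Clamp an 80 cm plastic beam, about 10 mm wide, 40 cm above padding, with its far end supported at a dark shelter. Train for two days, then count hindfoot slips and time three crossings monthly, scoring blind. Add a 6 mm beam if it's too easy.
- For strength, time three inverted grid hangs, capped at three minutes, with rests between. Record weight, since heavier mice fall sooner.
- Last, with protocol approval, film a continuous six-minute tail suspension, stopping for distress. Mildly affected mice may close their hindlimbs only gradually, so compare the angle between them with littermates at 1 to 2 and 4 to 5 minutes. Timing in your line is uncertain, so initially check every minute.

These mice may still perform normally at eight months, so finish with nerve conduction and teased fibres for tomacula, which are more dependable readouts.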